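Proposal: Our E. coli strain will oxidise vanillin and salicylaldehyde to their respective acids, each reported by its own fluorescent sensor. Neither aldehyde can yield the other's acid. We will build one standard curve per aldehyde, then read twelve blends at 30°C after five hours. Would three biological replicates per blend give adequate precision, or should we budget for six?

Review: The standards contain one substrate, whereas the samples contain two. A dependence that emerges only under a second condition escapes such standards. In adenine-requiring yeast, for instance, an introduced mitochondrial protease appears inactive until adenine runs short, and nobody knows why. If either aldehyde changes the other's response, your blends will be biased, in either direction, however many replicates you run.

This is unproven for your strain. However, in Corynebacterium glutamicum ΔcatB, 0.1 mM quinate raises benzoate's muconate signal, provided qsuB is intact, although it neither becomes muconate nor gives that signal alone. Spend your first replicates on neither aldehyde, each singly and both, at unsaturated doses. If either one's increment changes with its partner present, budget for mixed standards and HPLC confirmation.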